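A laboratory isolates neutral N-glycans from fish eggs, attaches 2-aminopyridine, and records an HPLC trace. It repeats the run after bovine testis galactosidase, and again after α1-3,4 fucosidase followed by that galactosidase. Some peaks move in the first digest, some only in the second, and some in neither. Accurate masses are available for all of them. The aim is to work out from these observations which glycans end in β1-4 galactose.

Treat a peak that never moves as unresolved until independent evidence explains it. This follows from what a shift requires: the residue must be there, and the enzyme must be able to remove it.

An exposed Galβ1-4GlcNAc end meets both conditions and shifts directly. Ordinary Lewis x meets the second only after losing its fucose. But zebrafish eggs also make Lewis x capped with another galactose. This Galβ1-4Gal resists the bovine enzyme and blocks the fucosidase, so neither digest can start. A fully capped glycan and a galactose-free glycan thus give the same result, and an ordinary control works in both cases. The steps must separate them another way.

1. Assign compositions using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Subtract three core hexoses and one per antenna. With one core GlcNAc, Hex5HexNAc3dHex2 (1808.69) fits two Lewis x antennae, so 1970.75 and 2132.80 suggest one and two caps. Extra mannose or different branching can mimic this.
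3. Digest beside inactive-enzyme controls, assigning linkage with a β1-4-specific galactosidase, since the bovine enzyme also cuts β1-3.
4. Give resistant peaks fucosidase, then galactosidase. Losses of 146 and then 162 Da support uncapped, fucosylated antennae.
5. Fragment the survivors and partial products. Hex2HexNAc1dHex1 supports a cap without fixing its linkage.
6. Apply an enzyme shown to cut a known Galβ1-4Gal glycan, then fucosidase, then galactosidase, checking each loss. Lacking one, use authentic standards or methylation analysis and NMR.
7. Score "present" on linkage-specific or structural evidence. Score "absent" only if composition, structure, or digests validated on capped and fucosylated antennae exclude it for every peak. Everything else is "resistant, unresolved."

The two resistances are qualitative observations in zebrafish. They supply no error rate, and other enzymes need their own test on the cap.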